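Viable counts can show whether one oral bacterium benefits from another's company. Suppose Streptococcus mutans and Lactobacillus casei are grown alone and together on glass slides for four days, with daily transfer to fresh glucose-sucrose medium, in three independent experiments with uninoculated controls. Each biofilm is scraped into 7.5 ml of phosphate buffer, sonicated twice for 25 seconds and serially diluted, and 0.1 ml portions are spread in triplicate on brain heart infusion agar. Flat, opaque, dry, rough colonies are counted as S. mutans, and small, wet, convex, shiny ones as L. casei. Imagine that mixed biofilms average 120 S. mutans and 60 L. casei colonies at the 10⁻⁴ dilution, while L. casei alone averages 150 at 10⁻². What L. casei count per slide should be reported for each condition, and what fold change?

Each colony grows from one viable cell or small cluster, called a colony-forming unit (CFU). To find the number on a slide, we divide the colony count by the volume plated and the dilution, then multiply by the 7.5 ml of suspension. Both species grow on brain heart infusion agar, so the mixed count depends on recognising each by its colonies.

Could misidentified or hidden colonies distort the comparison? The two types differ in shape, texture and sheen, and the single-species plates provide a reference for each. A total of 180 colonies leaves them mostly well separated, and L. casei makes up a third of them, so it is not a rare type lost in a crowd. Even miscalling ten colonies would move its count by only about 17%. For the apparent benefit to vanish, the mixed plates would have to hold just one or two true L. casei colonies, with nearly all of the 60 wrongly assigned. That is not credible with such distinct appearances, and overlooking small colonies would only understate the benefit.

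For the mixed biofilm, 60 ÷ 0.1 ml × 10⁴ gives 6.0 × 10⁶ CFU/ml. Multiplying by 7.5 ml gives 4.5 × 10⁷ CFU per slide.

For L. casei alone, 150 ÷ 0.1 ml × 10² gives 1.5 × 10⁵ CFU/ml. Multiplying by 7.5 ml gives 1.125 × 10⁶ CFU per slide.

We therefore report about 4.5 × 10⁷ CFU of L. casei per slide with S. mutans and 1.1 × 10⁶ without it, along with the variation among the three experiments. Company raises the L. casei biofilm count 40-fold, or about 1.6 log₁₀ units.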